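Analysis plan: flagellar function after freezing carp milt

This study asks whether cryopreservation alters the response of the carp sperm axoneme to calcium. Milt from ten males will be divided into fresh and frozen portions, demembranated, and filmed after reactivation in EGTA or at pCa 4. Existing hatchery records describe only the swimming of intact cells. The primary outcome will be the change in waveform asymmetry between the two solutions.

ATP concentration will be fixed by a pilot in calcium before outcomes are collected. Selecting for vigorous movement in EGTA could leave no calcium waveforms to analyze. In zebrafish, increasing ATP accelerates beating while reducing reactivation, and 150–200 µM can eliminate beating at pCa 4. That threshold has narrow support, and many species tolerate millimolar ATP, so carp requires its own test.

Fresh sperm will receive 50, 100, 150 or 200 µM ATP, or a 1 mM reference, in each solution. ADP will remain at 50 µM to limit frequency variation. Reactivated fraction and frequency will be tabulated separately. The level yielding the most steadily beating cells at pCa 4 will apply to all groups, regardless of speed. Failure confined to calcium will prompt retesting with less ATP.

Head-attached cells will be traced in at least five frames across a cycle. Pooled tangent angles will be regressed on arc length, θ(s) = κs + b, with regions fitted separately if residuals are skewed. Calcium-induced changes in |κ| will be compared within males and reported with reactivated fractions.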